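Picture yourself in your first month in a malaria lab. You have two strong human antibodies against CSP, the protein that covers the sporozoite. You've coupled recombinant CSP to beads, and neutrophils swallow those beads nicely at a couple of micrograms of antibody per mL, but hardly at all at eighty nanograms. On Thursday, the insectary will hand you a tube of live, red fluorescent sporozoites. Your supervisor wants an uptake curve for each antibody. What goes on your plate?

Many of you will say that parasites move and shed their coat, so we should add extra antibody. In fact, you should use much less. Beads can seriously undersell these antibodies. A few nanograms per mL, which does nothing visible on beads, can be plenty for a live sporozoite. Perhaps the native coat, being dense and repetitive, clusters Fc receptors better, but that hasn't been proved. Stay up in the micrograms and you'll probably draw a flat line, possibly using parasites your antibody has already killed.

So find where the bead signal dies, and start about there. Write this down: 125, 25, 5, 1, 0.2 and 0.04 nanograms per mL. Give ten thousand sporozoites twenty-five minutes with antibody at 37 degrees Celsius. Add ten thousand neutrophils, spin them together, and allow twenty-five minutes more. Keep your volumes identical.

Now, the evidence behind this range is narrow, and weak antibodies or sera may behave differently. Let Thursday's plate guide you. Is everything equally high above your no-antibody control? Dilute further. Is uptake still climbing at the top? Go up, and check that the parasites survive.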